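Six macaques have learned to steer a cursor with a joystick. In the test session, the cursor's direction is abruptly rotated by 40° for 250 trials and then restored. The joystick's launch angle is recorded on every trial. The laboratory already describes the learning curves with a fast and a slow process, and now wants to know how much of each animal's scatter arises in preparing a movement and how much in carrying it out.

A movement is a plan plus execution noise: y = cᵀx + v, with x = [x_s, x_f]ᵀ, c = [1, 1]ᵀ and Var(v) = σ². Given required compensation u, diagonal retention A, sensitivities b and anticipated noise fraction q, learning follows

x_next = Ax + b(u − y + qv) + w.

Substitution gives x_next = Fx + bu + gv + w, where F = A − bcᵀ and g = (q−1)b.

Thus execution noise returns with reversed sign, lowering lag-one autocovariance, while planning noise w persists, raising it. Fast planning noise appears to grow with the fast state, so set

Cov(w) = diag(s², s² + κ²x_f²).

Forcing κ = 0 would push that extra scatter into σ² and understate planning noise, while barely changing the mean curve.

Maximize each animal's Kalman likelihood, including the cross-covariance gσ² and replacing x_f² with its predicted mean squared plus variance. Because the evidence is modest and human, also fit two κ = 0 rivals, with execution variance constant or σ² + λ²(previous error)².

Compare AIC, but rely more on the sign difference just derived. Subtract noise-free trajectories, compute variance and lag-one autocovariance in 21-trial windows, and compare the animals' average with identically processed simulations. An early rise in both favors scaled planning noise.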